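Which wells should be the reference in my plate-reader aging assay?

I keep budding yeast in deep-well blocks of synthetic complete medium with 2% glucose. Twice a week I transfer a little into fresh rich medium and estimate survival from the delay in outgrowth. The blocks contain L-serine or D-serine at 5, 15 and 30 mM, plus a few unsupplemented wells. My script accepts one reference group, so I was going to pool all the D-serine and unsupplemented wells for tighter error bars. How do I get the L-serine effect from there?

Use only the unsupplemented wells as the reference. Expect D-serine to match them at 5 mM, but to fall between them and L-serine at 15 and 30 mM. Pooling would raise the baseline and shrink every L-serine effect.

Convert each delay to survival using S = 2^(−Δt/τ), where Δt is the outgrowth delay relative to that well's first sampling and τ is its doubling time. Integrate each survival curve to estimate mean lifespan. Then, dose by dose, report these differences with confidence intervals:

- L minus unsupplemented measures the full gain.
- D minus unsupplemented measures the activity of your intended control.
- L minus D measures the advantage of the L form.

It is true that D-serine cannot feed a serine auxotroph, and that 10 mM does not alter medium pH. Those facts address just two mechanisms, and the reason it improves survival remains unknown. The ordering has a narrow evidence base, so let your own wells confirm it, and add an osmolarity-matched control next time. If you move on to mutants, keep the whole dose series, since a gene needed at 5 mM can look dispensable at 30 mM.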